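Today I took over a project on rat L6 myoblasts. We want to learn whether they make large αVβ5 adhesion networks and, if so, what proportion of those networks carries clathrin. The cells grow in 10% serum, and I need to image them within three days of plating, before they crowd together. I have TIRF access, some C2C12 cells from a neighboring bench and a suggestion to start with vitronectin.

Vitronectin sounds right because it binds αVβ5, but C2C12 cells need about ten days to make large networks on it. If L6 cells are similar, I could wrongly conclude that they make none. Fibrillar collagen I brings the wait down to one to three days in C2C12, so it will be my main surface. The mechanism is unknown, so I will keep the serum and avoid substituting dilute acidic collagen.

1. I will chill the coverslips and reagents, then mix eight volumes of rat-tail collagen I (3–4 mg/mL) with one of 10× DMEM on ice.
2. I will add one volume of 10× reconstitution buffer, giving 26 mM sodium bicarbonate and 20 mM HEPES, and check that the pH is near 7.4.
3. I will centrifuge at 9,000 g for 3 minutes at 4 °C.
4. I will spread the solution very thinly with a pipette tip, since TIRF reaches only 100–200 nm.
5. After 5 minutes on ice, I will polymerize it for 30 minutes at 37 °C in 5% CO₂, keep it wet and seed.
6. I will plate both lines on collagen and on 5 µg/mL vitronectin, then score the fraction of cells with networks at 24, 48 and 72 hours. Collagen's advantage has only been illustrated with images, and L6 may differ.
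7. I will define networks as interconnected αV and stonin1 structures without paxillin or vinculin, after checking my antibodies in rat cells. Integrin alone would include focal adhesions.
8. I will draw those outlines first, then calculate coverage as clathrin-positive area within them divided by total network area. Clathrin may occupy only about a fifth, though that estimate is tentative. Outlining with it would force coverage toward 100%.
9. As controls, I will use Matrigel, which should suppress networks while sparing coated pits, and β5 depletion, which should leave stonin1 diffuse.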